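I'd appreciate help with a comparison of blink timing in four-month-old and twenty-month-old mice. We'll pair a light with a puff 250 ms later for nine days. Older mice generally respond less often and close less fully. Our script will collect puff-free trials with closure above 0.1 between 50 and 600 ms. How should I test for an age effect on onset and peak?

Start with what else gets counted, given that one group produces less of the real thing. When background contributes to a measurement, the samples richest in it stand out for the wrong reason. In binding assays that track a probe's tumbling, leftover DNA and RNA can imitate target protein, probably by making the liquid more viscous.

Your background is minor eyelid fidgeting, which passes 0.1 with no preferred timing. It will contribute more of the old animals' detections and draw their averages toward 325 ms, so reduced learning could masquerade as delayed onsets and peaks.

Adjust for trial amplitude from the outset, fitting each latency with `latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`. Examine amplitude against latency at each age, looking for large blinks peaking near the puff time and small ones everywhere. The ages must overlap in amplitude for adjustment to be reliable. Finally, report the unadjusted fit too, and repeat with a threshold above the fidgeting, set blind to age.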